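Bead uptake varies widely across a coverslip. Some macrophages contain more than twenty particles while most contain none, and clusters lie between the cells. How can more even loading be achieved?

Your beads are probably going on as clumps, so a few cells swallow aggregates while the rest meet nothing. Sonicate the stock in a water bath for five minutes, vortex after opsonizing, and check a drop under the microscope for single beads. If clumps persist, wash more gently, add 0.5% BSA, or remove them with a brief slow spin.

Dilute to about five to ten beads per cell and replace the medium with this suspension instead of pipetting stock into the well. Spin at 300 g for two minutes, incubate at 37°C for 15 to 30 minutes, and wash three times. Avoid swirling, which gathers beads centrally.

If single beads land evenly but uptake stays patchy, coat them with IgG and use an even, roughly 70% confluent monolayer.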